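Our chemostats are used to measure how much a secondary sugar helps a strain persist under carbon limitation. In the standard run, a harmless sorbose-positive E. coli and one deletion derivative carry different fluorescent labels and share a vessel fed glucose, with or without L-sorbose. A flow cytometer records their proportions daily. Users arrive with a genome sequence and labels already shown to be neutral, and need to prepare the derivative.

1. Remove the reductase gene sorE in frame, provided nothing in the genome is likely to replace it. A transporter deletion may leave sorbose entering through other phosphotransferase systems, so steady fluorescence proportions could conceal a valuable pathway.
2. Hold washed cells in sorbose-only medium for 72 hours with parent and carbon-free controls. Slow use appears late, and this target is not proven across strains.
3. Verify glucose growth and complementation, which tie the defect to sorE.
4. Run separate broth cultures of each strain and divide the growth-curve area with sorbose by the area without. Allowing for replicate noise, a mutant value above one suggests continued feeding, while one below it shows inhibition, possibly from sugar phosphate. The cytometer cannot distinguish an inhibited strain from an underfed one.
5. If inhibition appears, titrate toward a dose that still benefits the parent but spares the mutant. Recheck with the mutant alone in a chemostat, since exposure differs from batch culture.
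6. Run both feeds and divide each final mutant-to-parent ratio by its starting value. Expect about one without sorbose. Attribute any decline to nutrition plus sensitivity unless inhibition has been excluded.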